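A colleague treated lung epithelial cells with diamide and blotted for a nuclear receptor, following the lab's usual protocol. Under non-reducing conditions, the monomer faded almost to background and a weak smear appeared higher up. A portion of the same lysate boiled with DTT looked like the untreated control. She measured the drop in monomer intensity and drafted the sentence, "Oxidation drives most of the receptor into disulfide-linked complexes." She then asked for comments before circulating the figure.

Blots like these can arise in two ways. Oxidation can link the receptor to partners and move it up the gel, or it can reversibly hide the receptor from the antibody while leaving it at monomer size. Both can happen together, and boiling with DTT reverses both. The smear supports some complex formation, but most of the receptor may never have shifted. Taking the smear as a share of its own lane would still omit hidden monomer.

For now, the sentence should read, "Oxidation caused a reductant-reversible loss of monomer immunoreactivity and the appearance of larger species." To assign proportions, she should reduce after separation, on a diagonal gel.

1. Treat cells with 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. Add ladder to control and diamide samples to trace the diagonal. Run each slowly in two non-reducing lanes, and blot one directly.
3. Incubate the excised second lanes in 500 mM DTT at 65 °C for 15 minutes. Vary the concentration to find where recovery plateaus, because weak reduction could leave monomer hidden.
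4. Set each strip across a new gel, cover it with reducing buffer, run, and blot.
5. Measure the diagonal monomer spot, D, and sum the spots level with it that came from larger species, C. Use only unsaturated signals on one scale.

The complexed share is approximately C/(C + D). If L is the fractional monomer loss on the direct blot, L − C/(C + D) roughly estimates hidden monomer, assuming the control receptor was fully detectable monomer.

She should confirm equal receptor totals in reduced lysates, check that dimeric peroxiredoxin 1 falls below the diagonal, and compare reduced samples with and without NEM for interference with binding.

Poor gel entry of large complexes makes the estimate semiquantitative. Masking itself is an inference from a single protein, so her claim may yet hold, but it needs this measurement.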